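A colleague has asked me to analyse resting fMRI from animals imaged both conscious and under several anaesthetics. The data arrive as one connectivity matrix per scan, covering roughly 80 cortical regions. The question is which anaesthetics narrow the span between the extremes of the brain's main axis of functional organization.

I could wrongly dismiss an anaesthetic if I measured gradient range only at the customary 10% density with normalized angle, which can miss narrowing at this resolution. I will name cosine at 10% as primary beforehand, then try each kernel at 10%, 50% and 90%. Alpha is a minor influence, so 0.5 will do. After confirming that the graphs are connected, I will compare maximum minus minimum between states under matched settings and report every standardized effect. Evidence for preferring cosine is slight, so I want the direction to agree throughout.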